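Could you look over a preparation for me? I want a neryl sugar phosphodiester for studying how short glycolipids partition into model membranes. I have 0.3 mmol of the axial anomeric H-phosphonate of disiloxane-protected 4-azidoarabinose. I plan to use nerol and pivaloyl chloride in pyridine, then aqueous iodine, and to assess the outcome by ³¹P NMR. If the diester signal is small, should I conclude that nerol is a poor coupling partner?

That conclusion would blame nerol without accounting for sugar lost to the solvent. With your H-phosphonate and octanol, pyridine can become attached to the anomeric carbon, giving an N-glycosyl pyridinium salt as a major by-product. The cation contains no phosphorus, so you would need a proton or mass spectrum to see it.

Use 2,6-lutidine, whose hindered nitrogen is far less nucleophilic, for both the coupling and the oxidation. Dissolve your 0.3 mmol in about 3 mL of dry lutidine with 1.5 mmol of nerol, and add 0.75 mmol of pivaloyl chloride. Stir at room temperature until ³¹P NMR shows completion, usually after one day and sometimes two. Cool to 0 °C, add 0.45 mmol of iodine in 50:1 lutidine/water, and stir for an hour.

Expect extra phosphorus signals from by-products that carry pivaloyl in place of nerol, and do not count them as diester. These conditions work with nerol, although they have not been shown to outyield pyridine. Go ahead in lutidine, and size your membrane experiments around a 30–40% yield of protected diester.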